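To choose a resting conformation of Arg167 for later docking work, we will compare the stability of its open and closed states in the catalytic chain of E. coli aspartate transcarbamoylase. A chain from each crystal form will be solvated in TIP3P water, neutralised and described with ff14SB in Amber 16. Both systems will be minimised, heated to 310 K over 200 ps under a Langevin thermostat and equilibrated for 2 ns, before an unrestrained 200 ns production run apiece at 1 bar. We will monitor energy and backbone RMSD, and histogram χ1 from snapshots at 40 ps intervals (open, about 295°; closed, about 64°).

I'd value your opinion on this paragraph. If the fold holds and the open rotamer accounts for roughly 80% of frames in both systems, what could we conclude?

The first thing I would ask of one trajectory per state is whether the winning rotamer was an accident of the initial velocities. That is a real danger when a side chain stays trapped where it starts, or flips once and never returns. Here, though, the runs begin in opposite states and reach the same proportion, so the closed system has left its starting rotamer and the open one has also sampled alternatives. Velocity memory lasts only picoseconds under a Langevin thermostat, and χ1 of a reasonably exposed arginine typically exchanges within nanoseconds to tens of nanoseconds. Two rare flips could be timed to give 80% in both runs, but that would be quite a coincidence. Repeated crossings in your χ1 time traces would dispose of it.

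The other consideration is that you are simulating one unliganded chain, whereas the active sites lie between chains of a trimer, and substrate binding closes the domains and engages Arg167 directly. Those interactions could shift the balance in the bound enzyme. They matter less for choosing a resting conformation, since an empty site is the relevant condition and the arginine's immediate contacts are largely within its own chain.

You could therefore conclude that the open rotamer is the more stable state of Arg167 in the unliganded catalytic chain under this force field, whichever crystal form you start from. An 80:20 ratio corresponds to roughly 0.85 kcal/mol at 310 K, or somewhat more relative to closed if part of the remainder lies near 180°. That estimate comes from the populations, as total energy is too noisy to resolve it. I would take a representative open frame as the resting structure for docking. The preference is modest enough for a ligand to overturn, so keep a closed structure as a secondary receptor for substrate-like compounds.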